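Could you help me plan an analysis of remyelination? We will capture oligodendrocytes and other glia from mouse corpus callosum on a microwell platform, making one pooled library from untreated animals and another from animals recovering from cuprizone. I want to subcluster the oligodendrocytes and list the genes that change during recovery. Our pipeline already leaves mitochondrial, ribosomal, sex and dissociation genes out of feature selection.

Add Cmss1 and Cdk8 to those exclusions. In droplet libraries of mouse cortical glia, they can be higher in one library across cell types and distort subclustering. For your microwell data, that is a reason to plot both by library in each type. Removing them from the variable features before PCA costs little, so do it from the start, leaving the counts in place. Your two pools differ in animals and preparation as well as treatment, so keep both genes off your list of recovery effects until replicate libraries support them.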